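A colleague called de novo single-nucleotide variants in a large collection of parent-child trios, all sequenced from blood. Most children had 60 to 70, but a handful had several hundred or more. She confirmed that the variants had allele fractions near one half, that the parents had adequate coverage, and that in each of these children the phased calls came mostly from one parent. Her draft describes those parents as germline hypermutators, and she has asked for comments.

Start by plotting the genomic positions of each exceptional child's calls. Hypermutation affects the whole genome. A dense patch on one chromosome suggests that a clone with a deletion has overtaken a parent's blood, concealing variants that the child simply inherited. Such variants are true heterozygotes, phase to one parent and can pass depth filters, so none of the draft's checks separates the two explanations. Counts near a thousand deserve particular suspicion, although too few cases are known to set a cutoff.

The revised analysis should run as follows.

1. Define the outliers formally, and plot them all. Fit a negative binomial regression with an identity link, using expected count = b0 + b1 × paternal age + b2 × maternal age. With N trios, flag studentized residuals at P < 0.05/N on a t distribution with N − 3 degrees of freedom.
2. Inside each patch, compare both parents' ratios of heterozygous to homozygous genotypes with those of other samples. Look for one parent with both depleted heterozygosity and occasional alternate reads, including at rejected calls. Low depth favors deletion, but normal depth leaves copy-neutral loss possible.
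3. Settle unclear cases with a second tissue from that parent, which should be heterozygous. Many calls should also be known polymorphisms, unless the pipeline discarded those.
4. Mask the patch and recount. If the remainder suits the parents' ages, withdraw the claim for that family.
5. Refit without artifactual or poor-quality trios, since their counts can conceal real outliers.

Any dispersed excesses can then be interpreted. A significant shift toward either parent, relative to the normal paternal share of about 77%, supports germline origin and warrants examining signatures, chemotherapy before conception and biallelic DNA repair defects. Balanced phasing with surplus allele fractions under 0.4 points to postzygotic mutation, possibly a clone in the child's own blood.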